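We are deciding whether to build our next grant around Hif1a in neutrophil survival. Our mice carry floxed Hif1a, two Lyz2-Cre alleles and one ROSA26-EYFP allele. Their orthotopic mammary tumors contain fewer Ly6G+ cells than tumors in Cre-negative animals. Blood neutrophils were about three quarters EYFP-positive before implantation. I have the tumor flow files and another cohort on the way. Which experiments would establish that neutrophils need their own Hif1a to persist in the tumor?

First establish whether the neutrophils in those tumors have lost Hif1a. Healthy blood cannot tell you. Even with two Cre alleles, the reporter may mark only a fifth of tumor neutrophils, against roughly half of the neighboring monocytes, macrophages and CD11b+ dendritic cells. Your phenotype could therefore originate in those better-targeted cells. The estimates rest on one model, and not all laboratories agree, so check them in your animals.

1. Measure labeling in each genotype at your endpoint. Gate by surface markers first, then set EYFP positivity using Cre-negative tumor bearers. Your existing files may give a first answer.
2. Take blood and lung from the next cohort too. Expect lung neutrophils to label better than tumor neutrophils. Nearly uniform EYFP in alveolar macrophages shows that the genetic system is working.
3. Sort positive and negative tumor neutrophils and macrophages. Test reporter recombination in genomic DNA to separate failed excision from dim fluorescence. Quantify Hif1a deletion separately, since one locus does not vouch for another.
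4. Size those sorts as live target cells × labeled fraction × recovery. For example, 80,000 × 0.2 × 0.5 gives 8,000 cells per mouse. A requirement of 20,000, divided by that yield and rounded up, means three mice per replicate.
5. Add Hif1a wild-type controls matched for Cre and reporter copy number, and compare survival in reporter-positive cells from both groups. These controls also reveal baseline labeling, without which you could mistake scarce yellow cells for selective death of mutants. Count total neutrophils by surface markers alone.
6. Test the indirect explanation by depleting macrophages, or by transferring marked wild-type neutrophils into mutant and control hosts. Poorer accumulation in mutant hosts would implicate their environment.

Commit to a neutrophil-intrinsic aim only if the deletion assays and these comparisons support it.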